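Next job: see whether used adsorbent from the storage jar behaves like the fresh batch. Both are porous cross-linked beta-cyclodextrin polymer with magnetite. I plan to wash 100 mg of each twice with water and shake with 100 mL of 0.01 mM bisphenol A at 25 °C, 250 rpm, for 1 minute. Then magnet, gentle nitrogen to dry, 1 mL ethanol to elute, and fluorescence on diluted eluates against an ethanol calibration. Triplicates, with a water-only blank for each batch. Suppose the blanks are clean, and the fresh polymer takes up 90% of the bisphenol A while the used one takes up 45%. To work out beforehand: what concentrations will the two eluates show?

Let's begin with the mass balance. We supply 100 mL at 0.01 mM, which is 1 µmol, or 228 µg, of bisphenol A. The fresh polymer captures 0.90 µmol and the used polymer 0.45 µmol.

Now, is 1 mL of ethanol enough for 100 mg of solid? We would lose half if the distribution coefficient in ethanol were about 10 mL/g. But capture depends largely on hydrophobic inclusion, which ethanol strongly weakens, and bisphenol A is very soluble in ethanol. A rough value of 1 mL/g or so is more plausible, leaving about a tenth bound after good mixing. Ethanol held in the pores reduces the volume we recover, but hardly changes its concentration.

Could the used batch release old bisphenol A or other fluorescent residue? Its blank goes through the same elution and is clean, so we can dismiss that.

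We therefore expect about 0.90 mM (205 µg/mL) from the fresh polymer and 0.45 mM (103 µg/mL) from the used one, after correcting for the dilution before reading. Incomplete elution may put both a little lower, but the ratio should stay near two to one.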